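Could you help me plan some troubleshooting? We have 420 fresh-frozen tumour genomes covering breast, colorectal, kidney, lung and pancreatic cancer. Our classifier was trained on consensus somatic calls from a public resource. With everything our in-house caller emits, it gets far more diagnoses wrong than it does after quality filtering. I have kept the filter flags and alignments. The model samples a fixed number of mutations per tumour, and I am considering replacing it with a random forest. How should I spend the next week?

Spend it looking for one dominant artefact. A false substitution that recurs in one context can crowd real mutations out of your fixed-size sample. A random forest would see distorted inputs too.

1. Set aside a third of the tumours. On the rest, freeze the model and measure unfiltered accuracy U and filtered accuracy F, averaging repeated draws.
2. For each cancer, plot the 96 trinucleotide classes for failed, passing and training calls. Shortlist classes that are in excess across unrelated cancers, and inspect their surroundings for repeats, such as runs of guanine.
3. Delete one candidate at a time, using your flags to spare real mutations. Leave every other failed call in and measure accuracy R. The share recovered is (R − U)/(F − U). This is the decisive test.
4. Check the winner in the reserved tumours, alongside deleting the same number of other failed calls. If there is no winner, remove candidates cumulatively.

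The share can reach roughly four-fifths, but that figure has limited support, so rely on your own. Keep all filters on for reported diagnoses.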